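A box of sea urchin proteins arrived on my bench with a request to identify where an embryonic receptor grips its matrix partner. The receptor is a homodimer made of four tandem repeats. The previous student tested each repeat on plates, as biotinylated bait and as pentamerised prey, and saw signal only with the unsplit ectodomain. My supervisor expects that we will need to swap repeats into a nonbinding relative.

Some tandem repeats really do bind only in pairs, but these plates cannot distinguish that from one sufficient repeat that the assay misses. Splitting may have broken the dimer, and clustering five copies need not rebuild it. My first experiment should be surface plasmon resonance on every repeat, since a fragment that fails both ways on plates can bind there about as tightly as its parent.

I will put roughly 150 response units of tag alone on streptavidin, with molar equivalents of the repeats and unsplit protein on other surfaces. Then I will pass over monomeric partner, gel-filtered immediately beforehand, at 0.1 to 10 times the parent's KD. Fitting reference-corrected plateaus against concentration C to R = Rmax × C / (KD + C) gives the affinities to compare.

Specific, saturable binding close to the parent's, reproduced with another preparation, would locate the main site without any swaps. The precedent is slim, so I may still see nothing. In that event I will raise the density, check folding and oligomeric state, and move to adjacent pairs and forced dimers.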